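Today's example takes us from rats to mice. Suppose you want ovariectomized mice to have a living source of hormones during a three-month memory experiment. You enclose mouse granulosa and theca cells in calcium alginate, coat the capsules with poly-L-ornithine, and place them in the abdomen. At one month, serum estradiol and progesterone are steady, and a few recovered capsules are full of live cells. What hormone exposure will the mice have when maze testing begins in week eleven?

You will have to measure it, because the first month cannot tell you. In rats, estradiol from such capsules can start slipping around day 40-60 while progesterone holds and FSH and LH stay suppressed. The capsules can remain intact, with live cells and little fibrosis, so all your usual checks may reassure you.

Follow estradiol itself every week through day 90, with the other hormones alongside, staggering mice if blood volume requires it. Include ovary-intact mice and empty-capsule controls for each gel you use. Consider a group that differs only in being gelled with strontium chloride, at a concentration you have piloted. Stain early and late explants for mineral with von Kossa.

If estradiol alone drops, suspect the gel before luteinization, which should raise progesterone. Calcification is a possible but unproven cause, and limited evidence suggests strontium can prevent both the deposits and the drop.

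Remember that labs disagree for unknown reasons, and uncoated calcium beads under the skin can hold their output for twelve weeks. Only your own curve will show what happens in mice.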